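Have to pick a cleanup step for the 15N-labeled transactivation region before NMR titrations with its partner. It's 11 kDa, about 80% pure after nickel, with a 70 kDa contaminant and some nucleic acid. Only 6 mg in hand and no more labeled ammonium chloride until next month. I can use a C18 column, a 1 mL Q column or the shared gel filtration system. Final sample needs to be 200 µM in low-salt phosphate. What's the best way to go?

I'd use the C18 column, assuming this transactivation region is disordered, as most are, isn't expected to bind through two separated motifs, and you have an HPLC and lyophilizer. It should remove both contaminants in one step, and lyophilizing lets you reach NMR concentration without losses on a spin concentrator. You need only 1.1 mg for 500 µL at 200 µM, so your roughly 4.8 mg of target should give about three samples at 70% recovery.

- Test about 0.2 mg first. Acidify to 0.1% TFA, spin, and check pellet and supernatant on a gel, because acidic regions can precipitate at low pH, especially with nucleic acid present.
- Run 5 to 65% acetonitrile in 0.1% TFA at about 1% per minute, ideally on a 300 Å column. Monitor 214 and 260 nm. Nucleic acid generally comes off early and the large contaminant late, if at all.
- If recovery is good, run the rest in two or three injections within the column's capacity. Keep every fraction until you've checked it.
- Lyophilize, redissolve and dialyze with a 3.5 kDa or smaller cutoff against your NMR buffer, for example 20 mM phosphate and 25 to 50 mM NaCl at pH 6.5. Add reductant if there are cysteines, and 5 to 10% D2O afterward.

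Choose Q instead if the protein is acidic and precipitates in TFA, has a folded part, or may bind through two separated motifs. Local structure that positions such motifs may not recover from denaturation, leaving the weaker one poorly engaged while the stronger still binds. Whether C18 would do this to yours is uncertain, so if you need it for such a protein, first compare unlabeled C18 and native batches for competition at the weaker site. For Q, load in low salt at pH 7.5 to 8 and elute with 0 to 1 M NaCl over 30 column volumes. Nucleic acid usually elutes later, although the 70 kDa protein may overlap.

Gel filtration is my last choice here. A disordered 11 kDa chain can run like a 25 to 40 kDa globular protein, narrowing the separation, and nucleic acid fragments may coelute.

Dialyze the partner in the same beaker, since residual TFA or a small pH mismatch can cause shifts that look like binding. Check the final pH and record an HSQC before committing the rest.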